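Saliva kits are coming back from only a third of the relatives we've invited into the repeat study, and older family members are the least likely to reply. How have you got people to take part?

I can't draw on recruiting of my own, but I'd start with a personal phone call, which usually achieves more than another letter.

1. Ring ten older nonresponders, if your approval allows, and ask what got in the way. Reluctance to learn about a family condition needs a different response from a fiddly kit.
2. Ask a participating relative or familiar clinician to introduce the study, without pressure.
3. Offer assisted sponge kits, since dry mouth makes spitting hard, or collection at home or clinic.
4. Include large-print instructions, paper consent, prepaid packaging and a small unconditional voucher.
5. Explain whether results are returned and that they can decline them.
6. Remind at two and four weeks, then stop.

Put the changes into one ethics amendment, and prioritise the older relatives most informative for your pedigrees.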